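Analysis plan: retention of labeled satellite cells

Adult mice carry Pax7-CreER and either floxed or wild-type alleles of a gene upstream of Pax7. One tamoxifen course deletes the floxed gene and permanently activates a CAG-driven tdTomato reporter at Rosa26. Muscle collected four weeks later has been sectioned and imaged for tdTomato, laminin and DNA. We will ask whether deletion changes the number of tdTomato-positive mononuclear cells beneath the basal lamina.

We will use standard counting. Extra sensitivity testing is needed when a deletion may weaken the marker being scored, because dim survivors then look like missing cells. That would apply to a PAX7 antibody count. Our label, once activated, runs from a constitutive promoter and stays on even if PAX7 falls.

A blinded observer will therefore apply one tdTomato threshold to both groups and count labeled sublaminar cells per muscle area. We will compare genotypes using one mean per mouse and report the difference in retained cells with its confidence interval.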